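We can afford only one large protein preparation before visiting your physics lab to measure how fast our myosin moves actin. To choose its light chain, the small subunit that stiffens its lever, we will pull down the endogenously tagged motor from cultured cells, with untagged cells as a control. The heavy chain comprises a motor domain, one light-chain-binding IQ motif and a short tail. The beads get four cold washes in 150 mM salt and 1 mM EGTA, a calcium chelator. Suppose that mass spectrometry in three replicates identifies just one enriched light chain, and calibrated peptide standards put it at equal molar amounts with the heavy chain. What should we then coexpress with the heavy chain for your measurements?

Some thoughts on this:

Actin speed depends on how far the lever swings with each stroke, so a bare or wrongly occupied IQ motif could make a healthy motor look slow. Could the washes have removed the real partner? EGTA lowers free calcium, and some calmodulin-like proteins need calcium to stay bound, so four washes might strip one away. But what would that leave behind? I would expect heavy chains with empty sites, and therefore less than one light chain per heavy chain. Your calibrated ratio is one to one, and there is only one IQ motif to fill. That leaves little room for a major partner lost in washing.

Could the recovered chain be sitting elsewhere while the IQ motif is empty? That would require both an unrecognized site on the motor domain or short tail and the complete loss of another chain in all three replicates. Nothing described points to either, whereas a light chain occupying the known site explains the whole result.

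Might it be a contaminant, or a replacement picked up after lysis? A protein that simply sticks to beads would also appear with untagged cells, and would have no reason to match the heavy chain in amount. Exchange is harder to exclude absolutely, but partial exchange would give a mixture, and you find only one species. Endogenous tagging also avoids an excess of heavy chain that could exhaust its normal partner and recruit a substitute.

Would this chain then stay on during my measurements? Actin gliding assays commonly use EGTA and salt at or below your wash concentration. Full occupancy after repeated washing, with no free light chain to refill vacancies, suggests a stable complex in much the same chemical conditions, so the chelator makes the result relevant to the assay.

With the single site accounted for, I am quite sure of the choice. Coexpress the heavy chain with the one light chain you identified, and go ahead with the large preparation.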